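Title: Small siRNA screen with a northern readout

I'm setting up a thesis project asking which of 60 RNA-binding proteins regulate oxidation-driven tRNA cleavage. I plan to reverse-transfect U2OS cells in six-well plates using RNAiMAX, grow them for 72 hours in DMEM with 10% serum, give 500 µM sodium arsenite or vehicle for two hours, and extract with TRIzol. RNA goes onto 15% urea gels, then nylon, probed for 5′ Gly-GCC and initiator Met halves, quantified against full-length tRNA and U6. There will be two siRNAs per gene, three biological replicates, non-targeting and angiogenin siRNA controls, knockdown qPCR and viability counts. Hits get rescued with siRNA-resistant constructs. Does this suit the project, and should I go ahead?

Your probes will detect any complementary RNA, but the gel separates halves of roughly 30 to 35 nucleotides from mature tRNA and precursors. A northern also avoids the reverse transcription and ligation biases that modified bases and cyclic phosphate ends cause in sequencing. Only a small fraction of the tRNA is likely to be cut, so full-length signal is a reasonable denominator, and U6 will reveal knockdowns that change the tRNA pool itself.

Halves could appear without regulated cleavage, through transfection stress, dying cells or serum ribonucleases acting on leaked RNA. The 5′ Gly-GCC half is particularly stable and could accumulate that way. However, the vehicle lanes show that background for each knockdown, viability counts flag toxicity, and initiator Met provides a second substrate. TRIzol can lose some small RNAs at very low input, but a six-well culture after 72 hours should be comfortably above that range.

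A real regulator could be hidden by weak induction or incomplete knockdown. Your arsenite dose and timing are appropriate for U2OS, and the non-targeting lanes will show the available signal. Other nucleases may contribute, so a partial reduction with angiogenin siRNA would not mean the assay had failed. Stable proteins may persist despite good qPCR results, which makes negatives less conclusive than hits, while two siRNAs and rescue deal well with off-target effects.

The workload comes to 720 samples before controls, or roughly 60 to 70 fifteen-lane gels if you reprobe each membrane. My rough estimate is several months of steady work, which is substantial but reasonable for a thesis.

One part of your question still has no control. The siRNAs and rescue tie an effect to a protein, but what ties the halves to oxidation? Arsenite is the customary oxidative stressor, yet it has other actions, and a vehicle lane removes them all at once. If one of those triggers cleavage, every control could pass while the screen mapped a different response.

Which action is responsible can't be settled by argument. A small amount of experimental data from U2OS indicates that the antioxidant N-acetylcysteine fails to stop arsenite from freeing angiogenin from its inhibitor or generating halves. Menadione both frees the nuclease and inhibits RTCB, the ligase that probably reseals nicked tRNA, giving a strong signal that N-acetylcysteine eliminates. Peroxide inhibits only the ligase and gives few halves. Findings are mixed across laboratories, so verify the pattern in your own cultures.

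I would keep the screen's layout but replace arsenite with 100 µM menadione for two hours. Before transfecting the library, run a northern of vehicle, arsenite and menadione, each alone, with 5 mM N-acetylcysteine, and with a non-thiol antioxidant to exclude direct quenching of the drug. Go ahead when both antioxidants suppress the menadione-induced halves.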